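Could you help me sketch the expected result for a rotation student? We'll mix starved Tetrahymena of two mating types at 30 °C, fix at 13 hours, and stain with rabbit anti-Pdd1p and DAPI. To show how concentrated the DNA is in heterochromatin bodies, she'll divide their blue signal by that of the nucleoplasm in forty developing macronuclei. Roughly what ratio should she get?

Her calculation turns a ratio of fluorescence into a ratio of concentration. Any such conversion assumes that a given amount of target yields the same signal in both places. Where it doesn't, the number mixes abundance with ease of staining, and can even fall on the wrong side of one.

Her two places are the bodies and the nucleoplasm, and she should expect a ratio below one. You couldn't deduce that from their being heterochromatin; it is simply how these bodies stain. She would naturally conclude that they are short of DNA.

Yet the same bodies stain intensely with an anti-DNA antibody, and FISH shows germline-limited DNA collecting in them. They probably concentrate DNA that binds DAPI poorly. The cause is unknown, so another dye may mislead her too.

Have her use a mouse antibody against double-stranded DNA, with no sequence preference, as the main label. She should outline bodies from Pdd1p in single confocal sections, subtract background, and calculate the ratio for each DNA label in identical regions. Expect above one for the antibody and below one for DAPI, and report both as relative staining, since the evidence is qualitative. Check that DNase abolishes the antibody signal, and support it with FISH for a repeated eliminated element.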